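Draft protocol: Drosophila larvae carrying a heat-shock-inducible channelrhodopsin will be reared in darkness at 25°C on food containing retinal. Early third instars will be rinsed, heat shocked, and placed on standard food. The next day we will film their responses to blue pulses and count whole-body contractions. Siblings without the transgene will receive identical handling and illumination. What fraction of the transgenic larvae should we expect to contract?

Comments: Larvae react to blue light anyway, but the siblings will let you separate that from an opsin response.

The less obvious issue is that a dietary helper molecule stops arriving before the protein that uses it is produced. Success then depends on whether the body's leftover supply outlasts the production delay. If it doesn't, expression can be excellent and function absent.

Here the rinse ends retinal supplementation, and channelrhodopsin appears only afterwards. I suspect that fewer larvae will contract than could, making the line seem weak. I can't give a fraction, because flies may store retinal differently from worms and can obtain some from ordinary food.

The warning comes from heat-shock-induced Arch in C. elegans, where feeding retinal only beforehand gives essentially no paralysis. Free retinal there seems to become inadequate within about 6 hours, while Arch needs about 12 to work fully. Existing Arch loads in about 3 hours and then functions for at least a day. Those times need checking in flies, as follows.

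1. Return the main group to retinal food after heat shock and keep it there until filming.
2. Run your drafted schedule and a never-supplemented group alongside it. If carryover is inadequate, these two should look alike.
3. Feed nonresponders retinal and retest at 3 hours and later. Recovery would point to missing cofactor.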